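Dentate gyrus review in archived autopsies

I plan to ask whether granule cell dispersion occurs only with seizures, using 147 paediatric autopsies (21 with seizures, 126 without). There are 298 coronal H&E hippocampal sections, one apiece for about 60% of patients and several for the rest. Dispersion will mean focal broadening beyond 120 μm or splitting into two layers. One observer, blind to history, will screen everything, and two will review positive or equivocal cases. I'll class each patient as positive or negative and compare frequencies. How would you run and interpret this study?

I'll follow a patch of dispersion from brain to spreadsheet. It must lie in the hippocampus sampled, in the block taken, and in a section a few micrometres thick from a structure centimetres long. Nearly all the tissue is left behind, and reviewing positive slides recovers none of it.

Then patients with several sections get extra chances. About 88 have one, leaving 59 with about 3.6 each. If a section catches an existing patch roughly 30% of the time, three or four well-separated sections catch it about 70% of the time. Pathologists plausibly took more hippocampal blocks when there were seizures, so sampling alone could produce a twofold difference.

At the microscope, an oblique cut or a natural bend can also make a normal layer exceed 120 μm. That matters because a few control positives could decide the question, though reviewers can largely exclude it by checking orientation and neighbouring cell layers.

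I'd tabulate section counts by group, then base the frequency comparison on one section per patient, chosen without regard to findings and at a comparable level. The remaining sections would show how often one slide misses dispersion. I'd report "detected in the sections examined", because negatives aren't established and the frequencies will understate prevalence. Convincing dispersion in children with well-documented seizure-free histories would show that it isn't exclusive to seizures, however much was missed. Finding none wouldn't prove exclusivity, and with only 21 seizure cases, similar frequencies wouldn't exclude an association.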